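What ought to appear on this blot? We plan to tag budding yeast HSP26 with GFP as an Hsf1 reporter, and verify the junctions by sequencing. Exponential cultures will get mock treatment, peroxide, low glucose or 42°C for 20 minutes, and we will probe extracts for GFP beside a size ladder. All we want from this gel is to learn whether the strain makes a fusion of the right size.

Best answer: An out-of-frame tag is the familiar fear, but your sequencing will exclude it.

You do have a single readout facing several stimuli, and a readout can miss some, probably because they favor other promoters. Hsp26-GFP can respond to starvation yet barely to peroxide, the opposite of synthetic HSE-lacZ. Experience differs across labs, so check both types per stress if you ever ask what activates Hsf1.

To mislead you, though, a faint lane would have to be read as an inactive regulator. Your peroxide lane may well be faint, but sizing a protein takes only one good band, and heat should supply it.

Run the gel as planned. Hsp26 is about 24 kDa and GFP about 27 kDa, so look in the heated lane for a band a little above 50 kDa.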